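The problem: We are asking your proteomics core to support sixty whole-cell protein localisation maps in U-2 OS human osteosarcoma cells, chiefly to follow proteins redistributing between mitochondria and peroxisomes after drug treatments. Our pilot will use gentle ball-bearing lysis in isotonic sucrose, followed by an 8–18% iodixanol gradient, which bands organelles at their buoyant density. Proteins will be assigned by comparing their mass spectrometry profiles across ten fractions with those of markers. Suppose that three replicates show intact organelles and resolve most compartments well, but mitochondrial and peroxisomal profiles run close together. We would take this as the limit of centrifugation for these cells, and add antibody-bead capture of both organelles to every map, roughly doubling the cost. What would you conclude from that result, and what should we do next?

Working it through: The result would show that these organelles band together in your gradient, so the question is whether centrifugation has anything else to exploit. Damage could blur their profiles, but your organelles are intact. A poorly run gradient is also unlikely when other compartments resolve three times. Shared proteins, such as the fission machinery, would explain a few ambiguous profiles, but hardly both marker sets.

That leaves the property being measured. From background knowledge, classic peroxisome purification owes much to rodent liver, where peroxisomes are large, abundant and dense. Those in cultured human cells need not band so distinctly, and your fairly light gradient may crowd both organelles towards its dense end. A heavier gradient might help, but would still depend on a density difference you have not demonstrated.

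Size is more promising, because equilibrium banding largely discards it. Peroxisomes in cultured cells are typically a few tenths of a micrometre across, while mitochondria generally remain larger even after lysis fragments their network. Sedimentation speed scales with diameter squared, so a twofold size difference gives roughly a fourfold speed difference at equal density. Very small mitochondrial fragments or tethering between the organelles could erode that advantage, although gentle lysis limits the former, and overlapping bands do not establish the latter.

I would therefore split the same kind of lysate between your gradient and sequential pelleting, again in triplicate. After clearing nuclei, collect ten fractions, with closely spaced spins from about 1,000 to 20,000 g, followed by faster spins and the final supernatant. I expect mitochondrial markers to peak in earlier pellets and peroxisomal membrane markers later, though how well pelleting separates them varies from lab to lab. The pellets need not be pure, since assignment requires only reproducibly different profiles. Include a drug-treated sample, because drug-induced mitochondrial fragmentation could narrow the size gap.

I am confident that you have not shown the limit of centrifugation, and fairly confident that pelleting will resolve this pair. Hold off on antibody capture, run the differential centrifugation pilot, and use that method for the sixty maps if the markers separate.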